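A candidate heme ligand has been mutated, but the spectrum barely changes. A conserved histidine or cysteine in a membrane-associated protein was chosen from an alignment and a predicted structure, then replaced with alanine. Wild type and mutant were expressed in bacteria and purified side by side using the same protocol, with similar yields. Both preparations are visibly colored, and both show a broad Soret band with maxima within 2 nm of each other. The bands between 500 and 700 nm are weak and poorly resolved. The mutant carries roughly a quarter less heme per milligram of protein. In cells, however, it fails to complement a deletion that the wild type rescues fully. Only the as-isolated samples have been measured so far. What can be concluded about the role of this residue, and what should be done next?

The residue matters for function in cells, provided the mutant reaches the membrane at normal levels, but heme ligation remains untested. Broad, poorly resolved spectra suggest that both samples contain mostly adventitious or heterogeneous heme, which could mask a change. Detergent, even mild DDM, may also displace a ligand while heme stays bound, making wild type resemble the mutant. Alternatively, another ligand substitutes, or the residue has a different job. A quarter less heme could be prep variation.

Next, compare fully oxidized and anaerobically dithionite-reduced samples at equal heme concentration, measured by pyridine hemochrome. A sharp alpha band near 560 nm in wild type alone would support ligation. If both stay broad, try expression with 0.5 mM 5-aminolevulinic acid. If you used detergent, also purify wild type in a second one, such as fresh Triton X-100 (1% to solubilize, 0.1% thereafter), and retest the mutant in whichever preserves six-coordinate heme. If both proteins sharpen alike, use EPR or MCD to look for ligand replacement.

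Meanwhile, blot membranes from the complementation strains, since missing protein would explain the failed rescue.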